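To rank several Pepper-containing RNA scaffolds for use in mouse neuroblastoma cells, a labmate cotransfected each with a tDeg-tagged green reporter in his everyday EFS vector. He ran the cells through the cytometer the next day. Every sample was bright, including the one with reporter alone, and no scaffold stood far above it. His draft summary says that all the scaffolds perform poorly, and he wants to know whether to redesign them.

Retest one scaffold with UbC and miniCMV reporters before redesigning anything. Bright reporter-only cells suggest that production has overtaken degradation, which would make even good scaffolds look poor. In transient HEK293T work, EFS can shrink activation to around twofold, against roughly tenfold for UbC and sixfold for the dimmer miniCMV. Support for those values is slim, and mouse cells may differ. He should keep scaffold expression comparable, divide mean fluorescence with scaffold by the reporter-only mean, and pick the highest ratio combining near-dark background with adequate signal. Then he can rank the scaffolds.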